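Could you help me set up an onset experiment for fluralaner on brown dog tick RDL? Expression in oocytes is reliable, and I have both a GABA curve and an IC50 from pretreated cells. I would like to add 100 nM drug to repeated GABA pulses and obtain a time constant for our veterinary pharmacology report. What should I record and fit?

The usual approach is to fit a decay from 100% toward the level predicted by the IC50, but that rules out an initial increase before you have looked. Allosteric antagonists can produce one. Lotilaner delivered with low GABA to unexposed fly RDL gives a first peak around 130% of control, then peaks around 70%. That does not establish what fluralaner does on tick receptors, so check before fitting.

Use oocytes that have never encountered drug, with GABA at EC10 or below. Record five 30-second control pulses at one-minute intervals, then five with drug and GABA arriving simultaneously. For each pulse, divide the peak and end-of-pulse currents by their counterparts in the last control and multiply by 100.

Inspect the first pulse by itself. If it reproducibly exceeds control, report the increase and the later block separately, since one time constant cannot describe both. In other cells, confirm that fipronil inhibits from the first pulse and that pure inactive enantiomer stays within about 10% of control. Report your IC50 separately as potency after preincubation.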